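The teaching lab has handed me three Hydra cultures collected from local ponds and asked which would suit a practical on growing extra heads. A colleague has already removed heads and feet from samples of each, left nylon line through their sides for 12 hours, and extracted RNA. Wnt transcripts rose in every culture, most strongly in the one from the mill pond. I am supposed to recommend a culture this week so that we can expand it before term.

Picking the mill pond culture now would mistake a wound response for the ability to make ectopic heads. Among laboratory strains, AEP induces Wnt genes after impalement, as Basel and 105 do, yet only the latter two form the heads. I cannot tell which pattern our wild isolates follow without letting them develop.

I will obtain Basel and run it beside all three. Each animal will lose its head and foot immediately before 12 hours of transverse impalement through the mid-column. I will also impale intact animals as negative controls. On day four, I will count ectopic tentacles per polyp and choose on that basis.

An isolate that stays blank while Basel responds probably has an unsuitable background. If Basel also stays blank, I need to check my handling. If only Basel responds, the class gets Basel, in numbers based on this pilot.

Any students trying lengthwise threading must also cut off the oral half after 12 hours, because that regenerating end suppresses heads at the aboral wound.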